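A hasty reader takes ethane production by Azotobacter as proof that its alternative nitrogenases are working. Yet with molybdenum scarce and vanadate supplied, bacteria lacking both still make ethane from acetylene. Their remaining nitrogenase accumulates and possibly borrows the vanadium cofactor.

Similarly, cells lacking the sorting factor AP-1 can empty cargo from the Golgi at normal speed, because tubules carry it away, apparently unsorted. In each case the output survives while its source changes, and the wrong machinery gets the credit.

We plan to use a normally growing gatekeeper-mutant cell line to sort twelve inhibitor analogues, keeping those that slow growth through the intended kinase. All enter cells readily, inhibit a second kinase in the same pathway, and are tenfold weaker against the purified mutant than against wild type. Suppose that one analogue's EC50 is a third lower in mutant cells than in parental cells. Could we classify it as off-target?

Normal growth, like ethane or Golgi emptying, does not identify its source. A gatekeeper mutant can lose half its activity unnoticed, probably because another kinase takes up the load. Here the analogues also inhibit the likely replacement, which could reverse the expected shift and cost us a good compound. This explanation rests on one kinase and needs checking.

Leave the analogue unclassified. Measure drug-free phosphorylation of a separate substrate by equal amounts of each enzyme. Then titrate both lines with a selective inhibitor of the second kinase, a target inhibitor that spares it and that the mutant enzyme resists, and an unrelated drug. Hypersensitivity to only the first would indicate that this line cannot fairly sort the series.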